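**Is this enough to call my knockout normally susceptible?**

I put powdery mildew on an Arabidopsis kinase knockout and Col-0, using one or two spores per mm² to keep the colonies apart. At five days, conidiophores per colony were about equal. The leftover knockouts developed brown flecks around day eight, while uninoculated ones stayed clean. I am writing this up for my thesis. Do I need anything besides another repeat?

**Best answer:** Yes, you need a heavier inoculation and a later harvest. Mildew feeds on living cells, and you counted three days before any visibly died. Infection-induced lesions can also come later and cover less leaf when spores are scarce, so repeating your protocol could simply repeat a false negative.

Inoculate three-week-old plants of both genotypes together at **about 100 conidia/mm²**, checking the dose on agar-coated coverslips. On **day seven**, stain at least ten leaves per genotype, each from a different plant, with trypan blue. Count mature conidiophores in five random 0.16 mm² fields per leaf, including dead or bare fields. Colonies will have merged, so divide each leaf's total by 0.8 to get **conidiophores per mm²**. Use plants as replicates and repeat independently.

Run your sparse assay alongside. Normal early growth with reduced late sporulation suggests late-acting resistance, though it doesn't prove that the flecks cause it.

These settings rest on a single mutant, so watch when your flecks appear at the heavy dose and aim to harvest about three days afterward.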